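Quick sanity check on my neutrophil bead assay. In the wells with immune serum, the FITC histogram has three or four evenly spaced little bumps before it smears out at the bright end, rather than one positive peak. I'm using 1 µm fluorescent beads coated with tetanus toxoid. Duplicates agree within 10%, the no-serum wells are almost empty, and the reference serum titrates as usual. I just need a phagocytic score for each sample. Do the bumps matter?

No, the bumps are expected. They are cells carrying one, two, three or four beads, and the peaks crowd into a smear at higher counts, especially on a log axis. With your clean background, good duplicates and normal reference titration, the assay is behaving well.

Set one gate between the negative population and the first bump, and include everything brighter. Multiply the percentage of bead-positive neutrophils by their geometric mean fluorescence, then divide by a constant, commonly 10,000. Keep the gate and detector settings fixed, make sure the brightest cells stay on scale, and normalize to your reference serum if you're comparing across neutrophil donors.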